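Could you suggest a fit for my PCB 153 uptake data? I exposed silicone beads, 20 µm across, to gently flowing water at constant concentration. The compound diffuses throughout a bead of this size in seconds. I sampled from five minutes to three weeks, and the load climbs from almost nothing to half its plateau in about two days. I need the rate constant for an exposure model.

Fit the ordinary curve, q = qe[1 − exp(−kt)], by nonlinear least squares, where qe is the plateau load.

That equation overestimates k when diffusion layers developing inside a polymer produce a substantial early burst of uptake. You would then model the burst, or free the intercept and drop (0,0). Your beads, however, become internally uniform in seconds while filling over days. Delivery through the water controls the rate, and internal diffusion contributes no appreciable burst.

Keep the curve through zero, inspect the residuals as usual, and report k with its confidence interval.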